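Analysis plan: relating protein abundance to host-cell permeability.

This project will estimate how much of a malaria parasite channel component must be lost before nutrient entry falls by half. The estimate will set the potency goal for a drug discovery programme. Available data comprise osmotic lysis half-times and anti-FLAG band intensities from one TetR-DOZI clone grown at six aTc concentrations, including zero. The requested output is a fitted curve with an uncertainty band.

Both axes will be scaled to the unmodified parent. Defining the highest aTc dose as 100% would hide any impairment already present there, even in a clone that grows well. The curve could then look flat because most of the decline occurred above the highest abundance sampled, making the potency goal too demanding.

Before fitting, we will assay parent and clone together at matched stages and aTc doses, after about four weeks without blasticidin S. Permeability, P, will be the reciprocal of the lysis half-time. Abundance will be remeasured with an antibody against the native protein, since the parent lacks FLAG.

We will first calculate B = P(clone, full aTc)/P(parent, full aTc), then W = P(clone, test dose)/P(clone, full aTc). If aTc does not affect the parent, the fitted response will be B × W. Each quantity will carry a confidence interval.

If B is low, we will withhold the threshold pending independent clones and a tag-only control, because reduced abundance, impaired function and selection effects would be confounded.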